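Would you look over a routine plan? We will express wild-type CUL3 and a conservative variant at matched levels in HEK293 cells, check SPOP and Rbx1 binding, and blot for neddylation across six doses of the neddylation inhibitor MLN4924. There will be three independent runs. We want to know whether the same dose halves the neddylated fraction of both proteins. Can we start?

Your readouts all sit early in a pathway, and early signals give too rosy a picture when they are used to vouch for what happens at the end. A mild cullin substitution, even outside known interfaces, can leave precisely these readouts normal while degradation suffers, apparently because the adaptor recruits substrate poorly. Anyone declaring such a variant neutral would need to examine that recruitment and the cells' response to ligase depletion.

That mistake requires a gap between what is measured and what is claimed, and you have none. Your question is about the neddylated fraction, which you measure directly. The variant might be poor at degrading substrates, and your dose comparison would still be correct.

Go ahead. Include vehicle controls, quantify modified CUL3 over total CUL3 in each lane, and compare the fitted half-maximal doses across your three runs.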